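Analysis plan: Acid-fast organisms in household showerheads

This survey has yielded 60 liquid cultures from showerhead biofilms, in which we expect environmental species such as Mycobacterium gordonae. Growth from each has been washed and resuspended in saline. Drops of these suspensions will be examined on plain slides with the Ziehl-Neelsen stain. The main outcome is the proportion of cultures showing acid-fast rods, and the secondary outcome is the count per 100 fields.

Both outcomes would be underestimated with heat fixation alone, because cultured cells readily detach during staining. Adding albumin is insufficient by itself. It becomes a useful adhesive when heating is followed by UV-C.

Since washing removed the medium, we will add bovine serum albumin to 0.5%. Each 30 µL drop will be spread to 1 cm, air-dried and held at 65°C for 2 hours. Slides will then lie exposed, face up, beneath the germicidal lamp of a closed biosafety cabinet for at least 4 hours before staining. They will still be handled as live material.

Performance with washed environmental cells is uncertain. We will first test one suspension at 4, 8 and 16 hours, using three exposed and three paper-covered slides per time. Coded counts at 1,000× will determine the earliest time that leaves ample, clearly stained bacilli. A dilute suspension will be checked too, as UV may dull the stain.

Every batch will include uninoculated medium and albumin-saline blanks. Positivity will require distinct red rods, since haze and debris also persist. We will report the proportion positive with its confidence interval, and the median count.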